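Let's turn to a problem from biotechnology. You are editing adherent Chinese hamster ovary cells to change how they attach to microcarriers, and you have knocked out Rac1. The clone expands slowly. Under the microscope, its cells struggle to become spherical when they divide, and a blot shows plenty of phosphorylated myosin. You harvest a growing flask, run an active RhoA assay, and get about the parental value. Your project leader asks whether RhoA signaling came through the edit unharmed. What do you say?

The cells go wrong when they divide, and that should make you ask how many in your flask were about to divide. Call that fraction f, and suppose their RhoA is up k-fold while everything else is equal. Your assay reports about 1 + f(k − 1). Double the activity in a fifth of the cells and you see just 1.2. Losing Rac1 can produce this sort of increase in G2, so you can't answer until you have looked there.

Set up three dishes for the clone and three for the parent, with the same serum, to finish together at similar density and short of confluence. One pair gets vehicle. Another gets 2 millimolar thymidine for 16 to 18 hours, a release for 8 to 9, and thymidine again, which parks them at G1/S. The pair you care about most gets roughly 9 micromolar RO-3306 for 16 to 20 hours, which holds them in G2. Try these blocks beforehand, checking DNA content, and take the shortest that enriches both lines equally and leaves them alive.

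Now, don't wash out the drug and wander off. Your mutant may rush into mitosis while the parent lags. Lyse immediately, on ice. And don't swap in nocodazole, which traps cells in mitosis, where the mutant may die.

Match the protein, compare clone with parent within each pair, and do the whole thing at least three times. Check cyclin E for G1/S, cyclin B1 and low phospho-histone H3 for G2, and cleaved caspase 3 for death. Blot total RhoA too, along with phosphorylated and total myosin light chain.

If RhoA is up, see whether Y-27632 or 5 micromolar blebbistatin restores rounding, including in cells you never arrested, since arrest changes signaling too. We know little about how widely the G2 pattern holds, so read all three pairs.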